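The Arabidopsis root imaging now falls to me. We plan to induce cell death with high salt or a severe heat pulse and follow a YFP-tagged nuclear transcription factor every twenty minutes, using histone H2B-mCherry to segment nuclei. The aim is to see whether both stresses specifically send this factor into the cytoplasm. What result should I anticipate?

I'll be judging specificity from one soluble protein in cells on their way to death. Such cells may release that protein alone or several together, and its own signal looks the same either way. Cytoplasmic YFP under both stresses would tempt me to announce common regulation, with the histone offering false comfort by staying bound to DNA.

I can't forecast the roots, but I shouldn't expect one stress to speak for the other. Mammalian RARγ is released selectively by TNF plus Smac mimetic, yet together with RARα by TNF, cycloheximide and z-VAD.

So I'll image a similarly sized, independently regulated nuclear relative, also tagged with YFP, under both salt and heat. Root zone and timing will match, starting well before cells collapse. If only our factor shifts beyond the untreated range, I'll call that stress selective relative to the comparator. If both shift, I'll report nonspecific release and leave its cause open.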